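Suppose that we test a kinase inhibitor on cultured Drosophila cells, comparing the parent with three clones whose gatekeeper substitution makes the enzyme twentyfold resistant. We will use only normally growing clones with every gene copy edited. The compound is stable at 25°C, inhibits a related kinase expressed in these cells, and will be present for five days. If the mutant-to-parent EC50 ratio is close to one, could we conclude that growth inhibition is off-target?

Leftover wild-type enzyme is the familiar objection, but these clones have no unedited copy to supply it.

The harder problem is that one component has been changed, while the measurement pools everything that can accomplish its task. Wherever a second process can replace the first, steady output can mask a large internal change. In some bacteria engineered to insert phosphoserine at a stop codon, for example, ordinary amino acids fill in when insertion fails. Full-length protein remains plentiful although most may lack phosphate.

Here cell number is the pooled output. Gatekeeper substitutions can cost half an enzyme's activity without affecting growth, probably because cells depend more on another kinase. Our compound inhibits an obvious candidate, so protection at one enzyme could be cancelled by greater vulnerability at the other. A true target would then be dismissed. The evidence is thin, and in fly cells this is only a suspicion.

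The ratio alone is therefore inconclusive. Measure drug-free phosphorylation of a separate substrate per unit of mutant and wild-type enzyme. Then run full curves on all the lines with a selective inhibitor of the related kinase, a second target inhibitor that spares it and that the mutant enzyme resists, and an unrelated drug. Clear resistance specific to the second target inhibitor would support that compound's on-target action. Hypersensitivity confined to the related kinase's inhibitor would support compensation, and call for repeating the original test with a more active allele.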